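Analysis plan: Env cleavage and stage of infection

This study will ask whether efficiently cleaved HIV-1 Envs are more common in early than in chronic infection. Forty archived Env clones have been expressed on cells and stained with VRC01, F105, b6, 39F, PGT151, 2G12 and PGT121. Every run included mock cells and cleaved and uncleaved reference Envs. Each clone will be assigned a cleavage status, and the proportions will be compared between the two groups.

Cleaved, abundant Env can bind VRC01 only marginally on cells while remaining neutralizable. Classifying by VRC01/F105 could therefore mistake a group difference in shielding for one in cleavage.

We will instead normalize each background-corrected signal to 2G12, or PGT121 where that epitope is lacking, with marker-matched reference cutoffs. High PGT151 with low F105, b6 and 39F will count as provisionally cleaved, irrespective of VRC01. High non-neutralizing binding will count as uncleaved or open. Expressed clones binding neither will be reported separately. Because validation is limited, surface Env blots will check assignments before groups are compared.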